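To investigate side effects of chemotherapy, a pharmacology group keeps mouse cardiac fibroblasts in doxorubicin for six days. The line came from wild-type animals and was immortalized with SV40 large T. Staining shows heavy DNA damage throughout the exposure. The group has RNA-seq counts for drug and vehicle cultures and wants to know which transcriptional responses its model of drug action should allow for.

Target counts reflect basal transcription plus transcription driven by free, active p53. Schematically, free activity is max(0, D − T), where D is damage-activated p53 and T is the inhibitory capacity of large T.

Setting this to zero assumes that D never exceeds T. Yet Trp53 remains present, and under sustained telomere uncapping, large T mouse fibroblasts can induce its targets and arrest.

Provisionally predict induction here too. Since doxorubicin is an extrapolation, test Hallmark p53 enrichment in the drug-versus-vehicle ranking, and check that Cdkn1a, Mdm2 and Gdf15 agree, before modeling p53 as inactive.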